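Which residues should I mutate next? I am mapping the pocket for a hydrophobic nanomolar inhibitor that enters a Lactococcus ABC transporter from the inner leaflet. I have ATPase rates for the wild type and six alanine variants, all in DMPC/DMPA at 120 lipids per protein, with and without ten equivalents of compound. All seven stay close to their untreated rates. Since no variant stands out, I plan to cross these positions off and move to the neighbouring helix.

First find lipids in which a low dose clearly inhibits the wild type, and keep all six positions on your list. You cannot detect a loss of sensitivity when the parent protein is uninhibited.

Ten equivalents can be far too little in DMPC/DMPA, even with a healthy enzyme. Compounds that arrive through the bilayer may need on the order of thirty times more there than in native-like membranes, possibly because they insert poorly. How widely this holds is unknown, so check your own system.

Put the wild type into your present lipids and a native-like mixture, both at 120:1. POPE/POPG (4:1) mimics E. coli, so for Lactococcus consider its own lipid extract. Titrate from equimolar to at least 300-fold, with a fixed one-hour incubation at room temperature and separate solvent controls.

Avoid simply rescreening at the highest dose. The maximum drug mole fraction would be 300/(300 + 120), or 71%, where membrane damage could suppress every variant alike.

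Once you have responsive lipids with good basal activity, retest the six variants there. Choose your next mutations around those that need more inhibitor than the wild type.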